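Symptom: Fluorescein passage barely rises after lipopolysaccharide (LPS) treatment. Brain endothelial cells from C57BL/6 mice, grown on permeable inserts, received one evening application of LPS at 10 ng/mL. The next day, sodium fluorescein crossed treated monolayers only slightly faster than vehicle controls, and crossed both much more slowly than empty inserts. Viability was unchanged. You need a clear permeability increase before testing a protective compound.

Most people would first raise the LPS concentration, and here that is the right move.

Escalation becomes a problem in living C57BL/6 mice, where one evening injection may give too little brain leak at 3 mg/kg yet cause deaths at 5 mg/kg. The remedy there is 2 mg/kg intraperitoneally, one hour after lights-off on two consecutive days, with measurement 24 hours after the second dose. Results differ among laboratories, so that schedule needs a small local check of leak and survival.

Your cells are on inserts, where systemic illness cannot limit the dose. Run an ordinary concentration series.

1. Confirm that the monolayers are confluent and their electrical resistance is stable.
2. Thaw a fresh aliquot of one LPS lot. Prepare vehicle and 10, 100, 1,000 and 10,000 ng/mL, keeping serum content constant.
3. Treat replicate inserts once, for 24 hours. Include cell-free inserts as a reference.
4. Replace the medium with warm assay buffer, and add sodium fluorescein at 10 µg/mL to the upper chamber.
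5. Sample the lower chamber every 15 minutes for an hour, replacing the volume removed. Read against standards and correct for sampling.
6. Calculate apparent permeability as (dQ/dt)/(A × C0), where dQ/dt is the amount crossing per second, A is membrane area, and C0 is the starting upper concentration.
7. Measure viability at every concentration and inspect for detachment, since holes left by dead cells also pass dye.

Choose the lowest concentration that clearly increases permeability while preserving viability, and confirm it in an independent cell preparation before testing your compound.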